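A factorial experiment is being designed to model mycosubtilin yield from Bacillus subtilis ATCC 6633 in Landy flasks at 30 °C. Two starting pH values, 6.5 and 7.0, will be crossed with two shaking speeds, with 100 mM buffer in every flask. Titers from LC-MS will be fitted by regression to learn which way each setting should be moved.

Each titer reflects everything in its flask, including the buffer. Leaving interactions aside, write:

log titer = a + bA + cS + dM + error.

Here A is 1 at pH 6.5 and 0 at pH 7.0, S codes shaking speed, and M is 1 for MES and 0 for MOPS.

If buffers are assigned by pKa, MES goes into the pH 6.5 flasks and MOPS into the rest. Then M always equals A, and the fitted pH coefficient is really b + d. No amount of replication separates them.

The term d is large and negative. At a starting pH of 6.5, MES cuts this strain's titer roughly sixfold relative to MOPS. Adding measured pH to the model cannot fix this, because the reagent also inhibits when pH is constant. The regression can thus favor 7.0 even though 6.5 is better.

The remedy is to make M zero everywhere. Put 20.9 g/L MOPS free acid in all media, adjust each to its starting value, and record the drift. Fit the model to those flasks, with MOPS at pH 6.5 as the default production condition.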